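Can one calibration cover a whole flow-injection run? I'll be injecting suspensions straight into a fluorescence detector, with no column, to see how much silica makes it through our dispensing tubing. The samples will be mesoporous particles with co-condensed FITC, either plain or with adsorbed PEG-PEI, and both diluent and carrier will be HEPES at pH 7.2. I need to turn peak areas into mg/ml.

Most people would first inject plain-particle standards and apply that slope throughout. This badly undercounts the coated particles, which give only about a fifth to a twentieth as much fluorescence in your buffer, even though their positive charge might suggest brighter fluorescein.

Measure each formulation's response separately. Serially dilute the suspension you will feed into the tubing, using your HEPES, and inject those standards, blanks and samples at identical volumes and settings. Fit one line per formulation, then calculate concentration as (peak area − blank area)/slope, always using the sample's own line.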